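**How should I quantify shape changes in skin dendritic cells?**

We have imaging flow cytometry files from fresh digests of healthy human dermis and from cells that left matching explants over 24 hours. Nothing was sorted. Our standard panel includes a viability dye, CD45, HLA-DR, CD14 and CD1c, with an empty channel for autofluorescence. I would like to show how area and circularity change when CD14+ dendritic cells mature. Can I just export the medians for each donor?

Restrict both sets of files to non-autofluorescent CD14+CD1c+ cells before exporting anything. Use each preparation's fluorescence-minus-one control and retain weakly CD1c-positive events. The CD14+ cells that leave dermis are essentially this dendritic subset, while digests also release CD1c− macrophages that would have remained in place. The two already look different, so medians over all CD14+ cells would shift without any cell changing shape. Experience varies between labs, so check a digest of post-migration tissue: CD1c− cells should be present there and rare among your emigrants.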